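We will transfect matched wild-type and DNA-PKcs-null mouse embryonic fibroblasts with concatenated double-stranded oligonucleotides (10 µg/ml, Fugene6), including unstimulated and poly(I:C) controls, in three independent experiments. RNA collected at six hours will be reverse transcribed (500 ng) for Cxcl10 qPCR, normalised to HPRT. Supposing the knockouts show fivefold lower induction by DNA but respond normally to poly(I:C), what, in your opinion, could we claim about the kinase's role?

The poly(I:C) control carries much of the interpretation. A normal response shows that the knockouts can still signal through the shared TBK1–IRF3 machinery and transcribe Cxcl10, which argues against generally unresponsive cells. If it is delivered with the same reagent, it also makes a gross transfection defect unlikely. A consistent fivefold reduction is well beyond ordinary qPCR variation, although the remaining response means that some signalling continues without DNA-PKcs.

The wording needs care over the word "kinase". A null cell loses the whole protein, including its DNA-binding and scaffolding functions, so this comparison cannot say whether catalytic activity is involved. That would take rescue with wild-type versus kinase-dead protein, supported by a selective inhibitor.

You could claim that DNA-PKcs is required for full Cxcl10 induction by transfected DNA in these fibroblasts at six hours, and is dispensable for the response to poly(I:C). That supports a role for the protein in the DNA-sensing pathway, while leaving open whether its kinase activity is needed.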